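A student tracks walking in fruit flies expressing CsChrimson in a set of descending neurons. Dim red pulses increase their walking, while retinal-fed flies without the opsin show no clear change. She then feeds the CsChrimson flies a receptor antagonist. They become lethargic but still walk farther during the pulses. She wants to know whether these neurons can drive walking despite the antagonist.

Walking during illumination arises from spontaneous activity, opsin activation and any reaction to the light itself. A drug can alter all three.

**1. Which flies are missing, and why?**

She needs antagonist-fed flies without the opsin. Indifference to the pulses may not persist under the drug, and dark periods cannot test this. Evidence for the problem is slim and comes from mice, so she must check in flies.

**2. What should she run and calculate?**

She should test both genotypes with antagonist and vehicle, matching retinal, light history, intensity and off, on, off timing. Each fly's change is illuminated minus baseline distance per minute. After comparing the two control conditions, she should subtract the mean control change from the mean CsChrimson change within each diet. The drug difference minus the vehicle difference tests attenuation.

**3. What would show that the neurons still drive walking?**

The genotype difference under the antagonist must have a confidence interval above zero. Similar increases in both genotypes, with a wide interval, establish neither survival nor blockade.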